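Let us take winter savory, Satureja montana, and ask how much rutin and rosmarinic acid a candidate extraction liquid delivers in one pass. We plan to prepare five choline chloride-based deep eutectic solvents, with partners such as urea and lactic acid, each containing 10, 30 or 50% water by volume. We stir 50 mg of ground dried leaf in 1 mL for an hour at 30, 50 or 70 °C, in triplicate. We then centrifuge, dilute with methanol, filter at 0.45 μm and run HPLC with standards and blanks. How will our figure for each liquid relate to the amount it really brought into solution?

Let's start with what is in the tube after an hour: spent leaf, and liquid carrying dissolved rutin and rosmarinic acid. We spin before adding methanol, which matters because methanol would extract the leaf on its own. The driest solvents are viscous and may hold back some fines, but a sizeable share of the 50 mg would have to follow the supernatant to inflate our figure much. A firm pellet and a clear liquid make that unlikely. Both compounds dissolve well in methanol at these levels, so they should pass the filter, and dilution limits the solvent's effect on the peaks.

We might wonder whether the water is doing the extracting. At 50% it has disrupted much of the eutectic structure, and it may well contribute substantially. But our candidate is the whole liquid, water included, and a dissolved molecule counts whichever component dissolved it. We would need a water-only comparison to credit the eutectic components, but its absence puts no error into this measurement.

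Could something dissolve and then disappear? Rosmarinic acid is an oxidisable catechol ester, and urea mixtures can turn mildly alkaline when heated. Some loss is therefore plausible with urea at 70 °C, enough perhaps to affect a close ranking there. Across most of our conditions, though, an hour is mild treatment, especially in the acidic liquids, and what survives is what the extraction actually delivers.

So we should expect our figure to match closely the amount of each intact compound in solution, once we apply the dilution factor. We multiply the concentration by the full 1 mL, which includes liquid trapped in the pellet, and divide by 50 mg of leaf. That gives a fair one-pass yield for each liquid at its stated water content and temperature.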